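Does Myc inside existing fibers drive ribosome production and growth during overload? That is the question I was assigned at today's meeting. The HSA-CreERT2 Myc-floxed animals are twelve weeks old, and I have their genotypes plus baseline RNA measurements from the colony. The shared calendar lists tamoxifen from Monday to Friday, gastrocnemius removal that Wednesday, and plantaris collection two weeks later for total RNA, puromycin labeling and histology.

The operation has to move. With injections straddling it, drug will be present when satellite cell offspring begin differentiating and expressing skeletal actin. They could lose Myc too, probably while still unfused. Poor fusion can itself depress protein synthesis and cost more than half the growth, exactly the picture I'd be tempted to pin on fibers.

I'll keep the five injections, put surgery fourteen days after the last, and give nothing further. That wait is only a precaution. Support for the concern is thin and other groups' findings vary, so I'll examine sorted myogenic cells, including those differentiating, on day 6. If they show tamoxifen-dependent excision, the wait gets longer.

Intact alleles will enter fibers, and I'll measure their contribution. Unoperated muscle gives me the initial efficiency, e. With nuclei per fiber from sham (N0) and overloaded (N1) muscle, 1 − e × N0/N1 estimates the unrecombined fraction. In situ hybridization will reveal whether fibers are making Myc again. If they make much of it, normal fiber areas won't rule out a role.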